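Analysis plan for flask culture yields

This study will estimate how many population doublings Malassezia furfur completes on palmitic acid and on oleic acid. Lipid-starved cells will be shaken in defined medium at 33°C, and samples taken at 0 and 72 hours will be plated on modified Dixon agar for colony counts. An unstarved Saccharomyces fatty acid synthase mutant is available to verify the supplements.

A hasty reading of unchanged counts would declare both acids unusable, although Brij-58 as carrier would produce that outcome while still letting the Saccharomyces control grow. Counting colonies does not remove this artefact.

We will therefore analyse only flasks containing 1% Tergitol NP-40 (not Nonidet P-40), with or without 1 mM acid. Net doublings equal log2(final count/initial count). Both acids should support multiplication, and Tergitol alone should not. Increases without acid will prompt checks for lipid carry-over. Since strain coverage is narrow, a pilot will compare both carriers with and without palmitic acid.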